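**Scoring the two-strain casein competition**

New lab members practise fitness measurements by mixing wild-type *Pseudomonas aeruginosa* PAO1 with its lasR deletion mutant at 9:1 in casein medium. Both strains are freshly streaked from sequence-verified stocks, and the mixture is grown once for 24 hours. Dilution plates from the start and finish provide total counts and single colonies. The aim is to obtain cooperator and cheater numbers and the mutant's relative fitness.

1. Confirm the culture's history. Over many transfers on casein, rpoS mutants can spread that make normal halos but cheat on secreted aminopeptidase. Evolved samples therefore need screening for failure to use N-acetyl-L-glutamate as their nitrogen source. Here, two verified strains grow for a single day, which leaves new mutants no realistic chance to become common. Halos alone will distinguish the competitors.

2. Transfer around 200 randomly chosen colonies from each time point to skim milk agar. The mutant is in the minority, so small samples estimate it poorly.

3. Incubate for 18 hours at 37°C with both parents on every plate. Space the patches widely so that one colony's clearing is not credited to another.

4. Assign patches with wild-type halos to the cooperator and those resembling the lasR parent to the cheater. Multiply each fraction by total CFU to recover each strain's abundance.

5. Calculate m = ln(final CFU/initial CFU)/time for each strain, then w = m(mutant)/m(wild type). A value above 1 means that the mutant gained on its partner.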